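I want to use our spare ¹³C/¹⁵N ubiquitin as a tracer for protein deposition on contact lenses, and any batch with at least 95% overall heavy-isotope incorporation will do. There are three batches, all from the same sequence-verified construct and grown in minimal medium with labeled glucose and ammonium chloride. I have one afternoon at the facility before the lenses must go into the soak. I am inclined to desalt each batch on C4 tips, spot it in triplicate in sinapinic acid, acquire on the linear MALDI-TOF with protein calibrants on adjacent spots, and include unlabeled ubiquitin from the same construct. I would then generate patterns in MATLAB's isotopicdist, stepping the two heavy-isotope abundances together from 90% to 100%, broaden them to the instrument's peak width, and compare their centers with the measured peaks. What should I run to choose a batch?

The measurement should be good enough for this threshold. Native ubiquitin has 378 carbons and 105 nitrogens, so each percentage point of overall incorporation moves the average mass by about 4.8 Da. Adjacent calibration and the unlabeled protein should locate that shift within a few daltons. I cannot separate carbon from nitrogen enrichment this way, but I do not need to, because either substitution adds almost exactly one dalton. Unresolved isotopes are therefore harmless, and a digest would add nothing to the decision.

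Sinapinic acid adducts lie about 206 Da higher, well clear of the main peak. Sodium or oxidation could pull a centroid upward, but desalting limits the former, and the unlabeled sample gives me a reference for peak shape. A substantial poorly labeled population should appear as a shoulder or second peak.

The step I have taken on trust is the simulation. As far as I know, isotopicdist uses built-in natural abundances and has no option for setting enrichment. I could collect perfectly good spectra and then lose the afternoon trying to generate the comparison patterns. Since I was only going to compare centers, and symmetric broadening does not move them, arithmetic gives the same answer.

Allowing for natural abundance, complete labeling adds about 479 Da to the unlabeled average mass, and 95% labeling adds about 455 Da. Incorporation in percent is then approximately 95 plus (measured shift minus 455) divided by 4.83. Any tag or extra residues would simply change the atom counts behind those numbers.

I will run the MALDI as planned and replace the simulation with that calculation, using my construct's formula. The batch with the largest mean centroid shift goes into the soak, provided it clears the cutoff by more than the spot-to-spot and calibration error, which for native ubiquitin means roughly 460 Da or more.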